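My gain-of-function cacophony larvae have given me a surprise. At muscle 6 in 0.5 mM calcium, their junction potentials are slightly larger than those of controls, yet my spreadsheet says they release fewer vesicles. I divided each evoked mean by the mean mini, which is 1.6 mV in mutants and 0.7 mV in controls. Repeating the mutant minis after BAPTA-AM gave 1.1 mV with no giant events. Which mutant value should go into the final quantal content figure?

Either value could make your mutants look weaker than they are. If one vesicle gives 0.7 mV, the first loses over half the quantal content and the second nearly 40%. Minis can remain enlarged after buffering abolishes the giants, probably through multivesicular release. That evidence is indirect, so measure the unit in your own line.

Use fresh preparations without blockers. Begin at 0.14 mM calcium and adjust each genotype independently until roughly 80% of stimuli fail, which may take 0.1 mM or less in mutants. Stimulate well above threshold until you have about 100 responses at the right latency. The center of the first amplitude peak above the failures is q. Confirm that it stays in place when calcium falls further.

Now recalculate your 0.5 mM data as m = V/[q(1 − V/D)], with V the evoked mean and D the reversal potential minus the resting potential. Input resistance and resting potential must be similar across salines. If the mutant peak remains above control size, the quanta may really be larger.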